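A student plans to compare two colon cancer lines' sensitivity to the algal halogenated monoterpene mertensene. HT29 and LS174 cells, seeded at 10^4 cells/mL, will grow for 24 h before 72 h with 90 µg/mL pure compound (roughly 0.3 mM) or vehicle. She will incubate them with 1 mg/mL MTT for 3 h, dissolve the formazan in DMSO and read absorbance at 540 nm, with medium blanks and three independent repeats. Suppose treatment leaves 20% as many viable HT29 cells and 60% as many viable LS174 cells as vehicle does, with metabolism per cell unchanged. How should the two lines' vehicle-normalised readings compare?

My first question is whether mertensene could make formazan without cells, since medium-only blanks would miss that. Compounds that reduce MTT directly are usually good electron donors, such as thiols, ascorbate and polyphenols. Mertensene is a halogenated hydrocarbon with none of those groups, and its carbon–halogen bonds make it more likely to accept electrons than donate them. To erase the expected gap, it would have to generate a large fraction of the control signal, and selectively in the HT29 wells. Even at 0.3 mM, I see no plausible chemistry for that.

I also wonder whether the controls could overgrow and compress the differences. Starting from 10^4 cells/mL gives roughly 1,000 to 2,000 cells per well in a 96-well plate. Three or four doublings would bring that to roughly 10,000 to 30,000, generally a workable range for MTT. Any difference between the lines in formazan produced per cell cancels when each is divided by its own vehicle control.

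I therefore expect blank-subtracted readings of about 20% of vehicle for HT29 and 60% for LS174. The HT29 value should be about one third of the LS174 value, correctly showing that HT29 is more sensitive at this dose and exposure time.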